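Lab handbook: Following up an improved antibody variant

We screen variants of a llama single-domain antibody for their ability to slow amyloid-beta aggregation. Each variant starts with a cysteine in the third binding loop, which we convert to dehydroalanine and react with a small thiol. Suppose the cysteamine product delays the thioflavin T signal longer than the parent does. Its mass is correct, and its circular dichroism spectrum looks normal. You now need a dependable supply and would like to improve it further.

A hit like this comes from two reactions that alter more than the side chain. Forming dehydroalanine flattens the alpha carbon, and thiol addition then gives both D and L forms. The reactions may also subtly rearrange the loop. Mass and circular dichroism rule out neither effect. Encoded lysine has similar size and charge but is purely L, so **plan on losing the gain if you substitute it.** Even parent-level activity is not assured.

1. Run four samples in one dilution series: parent, adduct, lysine mutant and lysine mutant taken through the same chemistry. This is the deciding experiment, and the last sample shows whether treatment alone helps.
2. Install cysteamine at neighboring positions, because a generic charge effect should appear there too. Confirm that treating the parent leaves its mass unchanged, to exclude reaction at native disulfides.
3. Fit unseeded curves for k₊kₙ and k₊k₂, where k₊, kₙ and k₂ describe elongation, primary nucleation and secondary nucleation. Isolate elongation with about 30% preformed seeds. Similar delays can have different causes, so adopt lysine only if both dose response and mechanism match.
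4. Until then, budget for modifying the cysteine precursor. At small scale, treat reduced, desalted protein (75–100 μM) with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Add 500–1,000 equivalents of cysteamine for about an hour at an accessible site. Set times by LC-MS, and reassay larger batches because mass cannot show the D/L ratio.
5. Optimize with close relatives, such as dimethylated cysteamine, since these keep the route that produced the gain. Check activity and melting temperature.

The evidence for failed transfer is limited to one site in one antibody, and its cause and frequency are unknown. An untested way to probe it is to alkylate the precursor with 2-bromoethylamine, giving the same side chain in the L form only.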